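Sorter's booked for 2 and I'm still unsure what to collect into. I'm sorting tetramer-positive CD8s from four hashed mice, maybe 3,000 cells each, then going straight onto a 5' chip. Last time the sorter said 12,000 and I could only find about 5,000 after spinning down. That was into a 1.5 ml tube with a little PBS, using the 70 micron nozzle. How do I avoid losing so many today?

Sort all four mice into one small, protein-coated tube and load it without spinning. The spin is probably where most went, because 12,000 cells make an invisible pellet and stick to bare plastic in plain PBS. Wash off the hashtags thoroughly before sorting, and the sheath fluid will dilute what remains.

Fill a low-bind 0.2 ml PCR tube, or a 0.5 ml tube if that suits the holder, with PBS and 1 to 2% BSA now. Leave it at least 30 minutes, then empty it and add about 10 µl of cold PBS with 0.04% BSA. The 70 micron nozzle gives roughly 1 nl per drop, so 12,000 cells should add around 12 to 20 µl. That fits the roughly 38 µl a standard 5' reaction accepts, but check your kit's table. Keep this nozzle unless viability was poor, since the 100 micron gives about three times the volume. Confirm that the sheath has no EDTA or preservative, which can interfere with reverse transcription.

Ask the operator to check the drop delay and aim the stream at the liquid in an identical test tube, because drops hitting a dry wall are your other likely loss. Use a purity mask, a viability dye and chilled collection. If time allows, sort a few thousand spare tetramer-negative cells and count them unspun. A big shortfall there means the sorter needs adjusting.

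Afterwards, pulse spin for a second or two to gather droplets, remove nothing, and measure the volume with a pipette. Top up as the kit directs and load everything within about 30 minutes, skipping the count. Sorter counts run high, so expect perhaps 4,000 to 7,000 cells in the data.

If the volume ends up too large, spin in the same tube at 400 g for five to ten minutes at 4°C in a swinging bucket. Leave 30 µl behind, and keep the supernatant until the chip has run.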